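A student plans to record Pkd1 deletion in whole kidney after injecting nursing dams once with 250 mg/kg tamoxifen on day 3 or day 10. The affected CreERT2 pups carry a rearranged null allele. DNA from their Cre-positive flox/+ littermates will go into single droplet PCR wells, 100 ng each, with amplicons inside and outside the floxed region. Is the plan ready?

The rearranged allele might seem likely to distort the counts, but the littermates being assayed do not carry it. The weaker point is the use of one assay at two developmental stages, on the assumption that the signal will be of similar size. A method that detects a change by subtraction fails once that change becomes smaller than the scatter in the totals.

How small it becomes here has to be known from experience. Measured Pkd1 deletion, near 30% for day 2, is about 8% for day 3 and 1-2% or less for day 10. This unexplained fall greatly exceeds what growth predicts. Ordinary ratio noise amounts to 4-6 percentage points in heterozygotes, so day 3 will be marginal, and day 10 could be wrongly recorded as having no recombination.

The plan needs revising. The student should pilot each day and design the later measurement for 1%, counting the recombined junction directly. A well then contains about 170 deleted copies, and merging wells to obtain 100 positives should give about 10% counting error. The calibrated junction assay belongs at day 3 too, since the inside amplicon also counts any excised DNA that remains as circles. Each run should include day 2 and uninduced samples, and any ratio within the control noise should be reported as an upper bound that assumes no retained circles.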